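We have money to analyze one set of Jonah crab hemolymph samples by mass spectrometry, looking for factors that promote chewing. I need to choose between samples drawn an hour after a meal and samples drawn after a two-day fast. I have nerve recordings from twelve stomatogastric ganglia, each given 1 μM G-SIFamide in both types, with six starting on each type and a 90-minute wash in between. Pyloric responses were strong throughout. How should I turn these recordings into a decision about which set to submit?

The natural first move is to average each ganglion's fed-minus-fasted difference and submit the winner. That could hide the activity you are hunting. A single application of this peptide in hemolymph nearly eliminates later gastric mill activation, and hours of washing do not restore it. Your second applications would be weak with either sample, so balancing the order only dilutes the difference. The pyloric response is spared, which is why everything looked healthy.

Base the decision on first exposures instead.

1. Set aside every second application, leaving six independent ganglia per group. Check that starting samples were assigned randomly.
2. Exclude any ganglion that had already received 10 μM peptide in saline, which also desensitizes. Earlier exposure to 1 μM in saline is acceptable.
3. Drop the first minute of each retained application and mark four 200-second segments.
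4. Label each segment rhythmic, irregular, or nonrhythmic. Look for inferior cardiac neuron bursts lasting at least one second, accompanied by pyloric interruptions and coordinated lateral gastric, anterior median, and dorsal gastric firing. Dorsal gastric timing is too variable to demand strict alternation.
5. Calculate each ganglion's rhythmic fraction as its rhythmic segments divided by four, and count its long inferior cardiac bursts. Merely counting responders separates groups poorly because most ganglia may respond in either fluid.
6. Estimate the unpaired group difference with a confidence interval. Segments within a recording are correlated, so your sample size is six per group.

Submit the more active set if the difference is convincing. Fed hemolymph may well be stronger, but evidence for that is thin. If the interval leaves the choice open, run fresh ganglia before spending the money. Randomize each to one sample type, giving 15 minutes of hemolymph alone followed directly by 15 minutes with freshly added 1 μM peptide.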